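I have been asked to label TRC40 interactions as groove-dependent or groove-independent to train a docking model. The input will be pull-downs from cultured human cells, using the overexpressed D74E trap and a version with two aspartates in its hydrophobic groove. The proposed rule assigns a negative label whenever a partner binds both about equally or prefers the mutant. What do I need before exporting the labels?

That rule would mislabel golgin-84. It survives the aspartates, but binds much less with lysines at the same positions, whereas CASP binds both mutants. If its transmembrane histidine attracts the aspartates, that would explain golgin-84, but I can't label by sequence on that basis.

For every survivor, I need side-by-side blots of empty vector, D74E, D74E/L190D/I193D and D74E/L190K/I193K, normalized to bait. Loss with either mutant earns "groove-sensitive", and above-background retention with both earns only "candidate for another site". I'll withhold survivors from training until I have their lysine results.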